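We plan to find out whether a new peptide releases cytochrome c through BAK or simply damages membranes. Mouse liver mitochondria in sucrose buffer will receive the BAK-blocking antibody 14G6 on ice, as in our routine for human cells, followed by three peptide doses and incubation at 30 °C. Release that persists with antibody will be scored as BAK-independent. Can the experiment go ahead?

A tool is being transferred to a related target with its operating conditions unchanged. Relatives often have different working ranges, so an effect may vanish merely because it is sought under the wrong conditions. Bacterial mutants illustrate this: some seem to have lost indole's protection against an antibiotic when tested at the parent strain's dose, yet are protected at another.

Here the inherited condition is the cold pre-incubation. It suffices for human BAK, but 14G6 binds mouse BAK more slowly, possibly because a neighbouring loop must give way. A peptide that really activates BAK would find much of it free. We would score the release as BAK-independent and might abandon a good activator.

The antibody must be allowed to bind mouse BAK at assay temperature before the peptide arrives. Pre-incubate with 0.1 mg/mL for 30 minutes at 30 °C, and include equally warmed samples without peptide, with and without antibody. Verify binding by native gel shift and inhibition with a known activator such as cBID. If blockade is partial, incubate until binding levels off, then add more antibody. Interpret the peptide samples only once that control is blocked.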